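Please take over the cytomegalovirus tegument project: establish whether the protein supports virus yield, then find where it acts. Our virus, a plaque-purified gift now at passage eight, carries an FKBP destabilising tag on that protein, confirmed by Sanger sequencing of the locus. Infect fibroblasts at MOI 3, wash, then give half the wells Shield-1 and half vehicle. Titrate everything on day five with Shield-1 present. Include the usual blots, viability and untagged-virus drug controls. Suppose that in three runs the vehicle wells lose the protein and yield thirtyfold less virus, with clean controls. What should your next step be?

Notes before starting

A thirtyfold drop in three runs, with the protein gone, would normally send me straight to mapping the block. Before I spend weeks on that, could those wells differ for some other reason?

The stock is a gift at passage eight, and cytomegalovirus readily picks up changes in fibroblasts, particularly in RL13 and the UL128 locus. Sanger sequencing of our gene would miss those, and it says nothing about whether the insertion disturbs an overlapping transcript. But both halves of the plate receive the same virus. A background defect would have to respond to Shield-1 to create this difference, and the untagged control gives no hint of drug effects. Tagless revertants would shrink the gap. Resequencing or rebuilding the virus is therefore unlikely to change my conclusion.

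Could the titration manufacture the result? Tagged virus would plaque poorly without ligand, and carryover would then favour the treated samples. However, everything is titrated with Shield-1, so newly made protein is stabilised equally. If particles assembled without the protein still fail to start plaques, that is part of the phenotype I want to explain.

The incoming virions also carry tegument protein, which may function briefly before being degraded in vehicle wells. That could conceal a role just after entry, but it cannot invent a yield defect. Likewise, the tag might partly impair the stabilised protein, which would tend to make thirtyfold an underestimate. Neither undermines the modest claim that the protein supports yield, and I am confident of that claim.

Next I will locate the block, using this stock in a time course at MOI 3 with and without Shield-1. I will follow immediate-early, early and late proteins, viral DNA, cell-associated and released infectivity, and released nuclease-protected genomes. Reduced DNA would point to replication or something earlier. Normal DNA and late proteins would direct me towards assembly, egress or particle infectivity, which the titres and genome counts should begin to separate.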